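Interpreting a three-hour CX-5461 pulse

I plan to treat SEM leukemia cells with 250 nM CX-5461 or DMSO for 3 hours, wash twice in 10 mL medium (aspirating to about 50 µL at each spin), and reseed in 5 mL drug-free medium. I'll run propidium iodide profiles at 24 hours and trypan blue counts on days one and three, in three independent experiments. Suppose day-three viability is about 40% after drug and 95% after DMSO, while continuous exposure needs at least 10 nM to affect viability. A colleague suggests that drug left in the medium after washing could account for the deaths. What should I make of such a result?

I'll start with what the washes leave behind. Each dilutes 50 µL about 200-fold, and reseeding adds another 100-fold, taking 250 nM to roughly 0.06 pM. That is over 100,000 times below the 10 nM threshold. Even leaving 500 µL at every spin would give only about 0.06 nM.

Could the plastic or the cells carry drug past the washes? CX-5461 is poorly soluble at neutral pH and binds DNA, so neither is necessarily inert. Reaching 10 nM in 5 mL takes 50 pmol, or 4% of the dose if I treat in 5 mL. That much would have to survive two large washes in protein-containing medium and then come back out, which seems unlikely, especially with a fresh culture vessel. Some drug may stay bound inside cells and keep acting, but that is a way for brief treatment to have lasting effects. The solvent and spins are shared by controls that remain 95% viable.

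I would conclude that a three-hour pulse causes substantial later death, with viability about 55 percentage points below control on day three. Drug left in the wash medium does not plausibly explain it, although the result doesn't distinguish persistent damage from intracellular drug retention.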